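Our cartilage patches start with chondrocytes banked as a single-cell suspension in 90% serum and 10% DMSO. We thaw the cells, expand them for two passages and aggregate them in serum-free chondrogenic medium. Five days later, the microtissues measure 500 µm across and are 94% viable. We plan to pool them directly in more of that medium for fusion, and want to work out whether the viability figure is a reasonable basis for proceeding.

Viability averages over volume, whereas fusion happens at surfaces. For uniform cell density, the core beneath a shell of thickness t contains (1 − t/R)³ of the cells. With R = 250 µm and t = 10 µm, a completely dead surface therefore leaves 88% viability. This matters when intact microtissues are thawed straight into serum-free medium, where abrupt protein loss may kill that shell.

Here, thawing preceded two passages, which discarded its casualties before these surfaces existed. Pooling changes no protein concentration. Read the 94% normally, transfer directly and fuse at 2% oxygen.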